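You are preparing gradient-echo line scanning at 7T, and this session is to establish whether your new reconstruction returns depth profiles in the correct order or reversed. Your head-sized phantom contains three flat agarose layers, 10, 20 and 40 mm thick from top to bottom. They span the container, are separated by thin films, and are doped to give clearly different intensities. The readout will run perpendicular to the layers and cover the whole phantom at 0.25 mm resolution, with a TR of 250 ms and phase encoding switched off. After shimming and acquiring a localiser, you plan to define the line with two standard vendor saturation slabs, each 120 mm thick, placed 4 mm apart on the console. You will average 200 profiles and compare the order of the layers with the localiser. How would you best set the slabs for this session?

A saturation slab's edges are not sharp, and for a given pulse their width grows with its thickness. With 120 mm slabs, the transitions could easily be wider than my 4 mm gap, so I will probably lose some of the signal I meant to keep. Meanwhile, the uneven transmit field at 7T will leave some outside signal unsuppressed. Without phase encoding, all of that adds into the profile, and much of what I record may come from beyond the intended line.

Could that change the order I see? The layers are flat and span the container, and the readout runs perpendicular to them. Agarose beside the line therefore has the same boundaries at the same depths as agarose within it. In folded cortex, stray signal would mix different structures, but here it lands in the correct layer. Even with no saturation, I would expect the same sequence.

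Brightness is less dependable. If the doping changes T1, saturation and the 250 ms TR could rank the intensities differently from the localiser, and coil sensitivity will add shading. The widths, however, identify the layers independently. They should cover about 40, 80 and 160 samples from top to bottom, a pattern I cannot confuse with its reverse. Field offsets near the films might blur or shift a boundary slightly, but after shimming they should come nowhere near making 10 mm resemble 40 mm.

Nor is the lost signal likely to hide the answer. Averaging 200 profiles takes 50 seconds and improves the signal-to-noise ratio about fourteenfold, and I am looking for broad plateaus, to which any leaked signal contributes. Widening the gap or tuning sharper pulses would take scanner time to improve something this test hardly depends on.

I will keep the slabs as planned, 120 mm thick and 4 mm apart, and check which end of the profile holds the thin layer against the localiser. I am confident that this will settle the ordering, although it will not establish how narrow the line is.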